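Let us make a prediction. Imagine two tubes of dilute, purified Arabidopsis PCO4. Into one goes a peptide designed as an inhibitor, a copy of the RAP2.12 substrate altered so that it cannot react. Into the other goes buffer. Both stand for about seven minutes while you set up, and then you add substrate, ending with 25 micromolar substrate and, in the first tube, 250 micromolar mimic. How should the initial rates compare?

Competition says the first tube should be slower. In fact, expect it to be several times faster. Your inhibitor will read as a strong activator.

Why? Binding without turnover probably nudges the enzyme into a more active shape, though the mimic may instead keep dilute enzyme from fading as it stands. Notice that our two tubes cannot separate those ideas, because both stood around. You need enzyme diluted and assayed at once, with and without mimic. If the preincubated sample outruns both of those and the buffer tube, that points to true activation. If it merely approaches fresh enzyme while the buffer tube drops, protection is explanation enough.

Now let mimic and substrate reach the enzyme together. Expect less than a doubling, or no rise at all. Order of addition is the likely reason, and you settle that by running the two orders in parallel, dividing each by its own buffer control.

So before you pick a screening protocol, put both orders and fresh enzyme into one experiment.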